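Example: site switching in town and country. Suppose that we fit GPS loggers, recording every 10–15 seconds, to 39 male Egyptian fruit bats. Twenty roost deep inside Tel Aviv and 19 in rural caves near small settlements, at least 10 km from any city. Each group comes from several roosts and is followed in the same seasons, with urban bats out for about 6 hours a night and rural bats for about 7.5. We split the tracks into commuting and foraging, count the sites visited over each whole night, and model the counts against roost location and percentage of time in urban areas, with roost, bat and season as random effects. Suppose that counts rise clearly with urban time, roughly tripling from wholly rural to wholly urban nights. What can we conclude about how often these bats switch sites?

My first thought is that a whole-night count isn't a rate, so I need to ask whether the bats had equal opportunity to visit sites. Rural bats that commute to a city lose foraging time on the way, and a low count could reflect that loss. But to explain a tripling, wholly rural nights would have to offer only about a third as much foraging time as urban ones. If urban bats forage for roughly five of their six hours, rural bats would need to spend nearly six of their 7.5 hours travelling. At roughly 25–30 km/h, a 20–40 km round trip takes only about 40–100 minutes, which their longer night largely covers. Those commutes also belong to nights with urban foraging, so they would tend to lower the urban counts and weaken the trend. Dividing by time out actually widens the contrast, to nearly fourfold if those durations apply to the two extremes.

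I also wonder whether GPS error among buildings could split one feeding tree into several apparent sites. It would have to invent about two of every three urban sites. With fixes every 10–15 seconds, a flight followed by a sustained stop looks quite different from scatter around a perch, so I'd expect occasional mistakes, far too few to produce this effect.

I conclude that these male bats switch foraging sites more often when they forage in urban areas, visiting about three times as many per night despite urban residents spending less time out. The segmented tracks can give the exact rate per foraging hour, but I wouldn't expect it to change the conclusion. The counts don't say why they switch, since closer trees, more varied food and disturbance could all contribute.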